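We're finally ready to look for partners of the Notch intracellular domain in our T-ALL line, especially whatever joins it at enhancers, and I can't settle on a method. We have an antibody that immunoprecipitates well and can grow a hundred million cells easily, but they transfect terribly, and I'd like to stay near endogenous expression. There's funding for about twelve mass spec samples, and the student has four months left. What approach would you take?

I'd use RIME, which is immunoprecipitation of crosslinked chromatin followed by mass spectrometry. It uses your antibody on endogenous protein, needs no transfection, and preserves enhancer complexes that native extraction can lose.

Spend the twelve samples on four biological replicates each of Notch IP from vehicle cells, Notch IP after gamma-secretase inhibition, and IgG. The inhibitor is your best control because it removes the nuclear bait while leaving antibody cross-reactivity. Try 1 µM compound E for 6 to 24 hours, choosing the earliest time that clears cleaved Notch by blot. PEST or FBXW7 mutations can slow clearance.

Use about 50 million cells per sample. Fix in PBS with 2 mM DSG for 20 to 30 minutes, then 1% methanol-free formaldehyde for 10 minutes, and quench with glycine. DSG helps because Notch binds DNA indirectly. Isolate nuclei, sonicate to roughly 200 to 600 bp, and incubate overnight with 5 to 10 µg of antibody on magnetic beads. Wash thoroughly in RIPA, then ammonium bicarbonate, for on-bead digestion and label-free quantification.

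Fixation can mask the epitope, so first check by ChIP-qPCR that you get inhibitor-sensitive enrichment at HES1 and the Notch-dependent MYC enhancer. In the proteomics, RBPJ and MAML1 should be among the strongest hits. Book the facility now, allowing a month for the pilot, six weeks for samples and data, and the remainder for validation. RIME doesn't tell you where partners bind, so test the best three to five by ChIP-qPCR or CUT&RUN at enhancers and promoters, with and without inhibitor.

If the antibody fails after fixation, try formaldehyde alone, then native IP from Benzonase-treated nuclear extract at about 150 mM salt, which works well for stable partners. A TurboID knock-in would be better for transient contacts, but making and validating the line could consume the student's four months.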